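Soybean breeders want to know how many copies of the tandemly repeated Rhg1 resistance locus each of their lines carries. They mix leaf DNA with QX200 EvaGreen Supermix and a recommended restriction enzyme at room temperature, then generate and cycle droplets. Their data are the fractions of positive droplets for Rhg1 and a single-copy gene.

Molecules enter droplets randomly, so a positive fraction p implies λ = −ln(1 − p) target-bearing molecules per droplet. Thus k separated repeats give a target-to-reference λ ratio of k, whereas an intact array gives one.

Counting copies therefore requires cutting between them before partitioning. Limited evidence indicates that HindIII-HF and BamHI-HF barely cut in this mix at room temperature. Test your enzyme in supermix for 15 minutes, both unwarmed and at 37 °C. Run a gel with uncut and conventionally digested controls, and adopt a condition reproducing the digested smear.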